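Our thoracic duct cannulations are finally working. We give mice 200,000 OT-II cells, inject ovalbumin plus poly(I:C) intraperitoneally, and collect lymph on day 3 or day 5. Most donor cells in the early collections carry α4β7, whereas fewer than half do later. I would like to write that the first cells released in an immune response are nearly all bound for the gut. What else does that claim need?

Curves like yours arise when a real time course is overlaid with a temporary effect of precursor number. Compared with 5,000 cells, a transfer of your size increases the α4β7+ share in mesenteric nodes on day 3, the opposite of what competition for dendritic cells suggests. By day 5 dose makes little difference. Your peak is therefore probably exaggerated, but its subsequent fall does not tell you by how much.

To estimate the bias, prime recipients of 5,000, 50,000 and 200,000 cells side by side and phenotype their nodes at both times. Within each day, subtract the lowest dose's α4β7 percentage from the others and report confidence intervals.

Before blaming altered exit, weigh terminal blood and, wherever counts permit, divide each subset's donor cells per gram by its donor count in the nodes. Expect similar ratios across doses, remembering that survival and tissue entry also influence them.

Keep the large transfer for cannulation if necessary, but show the low-dose nodes beside it and describe the early phenotype as dose-dependent.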